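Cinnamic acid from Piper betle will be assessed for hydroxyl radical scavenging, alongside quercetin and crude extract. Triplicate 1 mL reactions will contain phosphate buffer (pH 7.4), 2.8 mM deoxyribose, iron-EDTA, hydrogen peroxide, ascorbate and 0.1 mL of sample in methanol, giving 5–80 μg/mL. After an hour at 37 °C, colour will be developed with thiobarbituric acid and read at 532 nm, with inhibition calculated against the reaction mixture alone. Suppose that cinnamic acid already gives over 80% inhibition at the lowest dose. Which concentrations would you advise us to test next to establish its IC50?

Each sample brings 0.1 mL of methanol into the reaction, while the control has none. Methanol is an effective hydroxyl radical scavenger, and at 10% by volume it is about 2.5 M, nearly 900 times the deoxyribose concentration. Although it reacts at roughly a third of the rate per molecule, it will intercept around 300 radicals for each one reaching deoxyribose. The solvent alone should suppress most of the colour.

By comparison, 5 μg/mL cinnamic acid is about 34 μM. Even reacting near the diffusion limit, it could give only roughly 4% inhibition in competition with 2.8 mM deoxyribose. Inhibition above 80% is therefore explained by the methanol, and further dilutions in that solvent would give much the same reading without revealing an IC50. The quercetin and extract results are affected too.

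Change the solvent before choosing new doses. Dissolve cinnamic acid with a little dilute NaOH, dilute into phosphate buffer and confirm pH 7.4. For quercetin and the extract, evaporate the methanol completely and redissolve in buffer as far as solubility allows. Use identically treated vehicle controls and sample blanks without deoxyribose, and run 10% methanol alone once to confirm its effect.

Then test higher concentrations, such as 25, 50, 100, 200, 400, 800 and 1,600 μg/mL. Simple competition suggests an IC50 very roughly around 1–2 mM, or 150–300 μg/mL.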